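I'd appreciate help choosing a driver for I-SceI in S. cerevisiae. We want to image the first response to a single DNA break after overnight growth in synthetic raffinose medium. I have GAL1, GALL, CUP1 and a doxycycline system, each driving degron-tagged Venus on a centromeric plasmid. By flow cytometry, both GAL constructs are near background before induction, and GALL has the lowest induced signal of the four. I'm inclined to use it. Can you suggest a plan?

A quick decision from these data would label GALL the safest driver, when it is likely to cut more chromosomes overnight than GAL1. Your degron removes Venus before weak expression becomes visible, so two near-background readings do not establish equal tightness.

GALL reaches only about 2% of induced GAL1, but it has clear basal activity in raffinose, where GAL1 is extremely tight. The probable reason is that Gal80 fully inhibits Gal4 only at a pair of adjacent sites, and GALL has lost one of them. Don't assume your other options are better. Expect leak on the order of 1% of induced GAL1 from a doxycycline system and more from CUP1, although strain and construct can change the order.

Make single-copy GAL1 your default, and test it this way.

1. Rebuild the reporters with Venus lacking the degron. Integrate them at one locus and verify single copies, because even centromeric plasmids vary in number.
2. Grow them to steady state in your exact raffinose medium and any other medium used before induction. Glucose alone would mislead you, because Mig1 hides the difference between the GAL promoters.
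3. Grow a Venus-free strain in each medium and subtract its fluorescence from the matching samples.
4. Divide each corrected uninduced value by the corrected value for fully induced GAL1, keeping the cytometer settings fixed.
5. Bring back the degron to follow induction and shutoff in individual cells. Take the least leaky candidate that responds quickly, strongly and evenly enough.
6. Build the I-SceI strain and maintain it on glucose. Measure the fraction of cells with a cut or altered target after the overnight culture and in an uninduced sample at your last imaging time. Fluorescence cannot supply that number.

If premature cutting is too common, reduce the hours in raffinose or add a second layer of control over the nuclease. If GAL1 makes more enzyme than you want, try a short pulse or destabilized I-SceI.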